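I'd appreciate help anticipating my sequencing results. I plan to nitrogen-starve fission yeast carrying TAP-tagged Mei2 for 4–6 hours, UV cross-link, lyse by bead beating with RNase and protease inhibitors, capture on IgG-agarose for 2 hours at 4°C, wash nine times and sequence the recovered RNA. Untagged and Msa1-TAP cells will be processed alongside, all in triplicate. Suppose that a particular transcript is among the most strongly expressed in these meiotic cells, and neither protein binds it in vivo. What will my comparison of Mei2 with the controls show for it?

I'd expect some of this transcript to survive even nine washes, because a tiny fraction of a very abundant RNA sticking to agarose or IgG still yields many reads. That carryover should happen in all three strains, though, so abundance alone gives it no preference for Mei2.

Could Mei2 pick it up after lysis? UV cross-links only a small fraction of the protein, and two hours of native capture allows RNA exchange. To create a false target, however, this transcript would have to bind Mei2 well enough to survive washing and gain a larger share of that library than it has in both controls. That could happen if it contained a good Mei2 site normally inaccessible in the cell, but nothing here suggests one. Weak, indiscriminate binding would roughly follow abundance, as bead background does, and Msa1 provides a comparison with another RNA-binding protein.

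Then I have to consider normalization. The untagged library will be almost entirely background, whereas true targets will occupy part of the Mei2 library. If they took half the reads, a background transcript would look roughly twofold depleted after scaling to total reads. That shifts the ratio away from a false positive.

So I expect the transcript to be readily detected, probably with high counts, in Mei2, Msa1 and untagged samples, but without Mei2-specific enrichment. Its normalized ratio should be around one or below, and the comparison should correctly reject it. I'd rank targets by enrichment over the controls and read no biology into modest depletion.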